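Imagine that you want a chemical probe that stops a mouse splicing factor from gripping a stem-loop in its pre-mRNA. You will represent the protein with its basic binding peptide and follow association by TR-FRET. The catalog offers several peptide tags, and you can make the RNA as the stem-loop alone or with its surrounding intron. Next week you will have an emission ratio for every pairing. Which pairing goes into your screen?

Crowning the brightest pairing could give you an assay that overlooks real inhibitors. We know this from Tat and TAR, where streptavidin detection or full-length RNA keeps glowing with the binding bulge gone. Your splicing pair may differ, so test it before you optimize.

Swap each partner for a binding-site mutant with the same label. The ratio should sink toward background. Add excess unlabeled wild type, which should compete, and separately unlabeled mutant, which shouldn't. If a pairing fails, change its tag or RNA and retest. Take forward one that passes, even if it is dimmer.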